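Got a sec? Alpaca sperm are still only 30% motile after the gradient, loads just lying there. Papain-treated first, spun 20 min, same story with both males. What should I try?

I'd first try a gentler papain treatment, stopped before the spin. The same result in both males points towards a shared processing step, although 30% isn't unusual for alpaca and could be an improvement on what you started with. Score one ejaculate raw, after papain and after the gradient on a 37°C stage to find any drop. Count oscillating sperm too, since that's how they normally move in viscous semen.

If motility falls during digestion or keeps declining afterwards, try 0.1 mg/ml papain for about 20 minutes at 37°C, followed by 10 µM E-64 for five minutes. Check the thread with a pipette tip every five minutes and stop once it's gone, because leftover gel also spoils separation. Without E-64, dilute and wash promptly.

If the drop comes after the gradient, do an eosin-nigrosin smear. Mostly unstained sperm are alive but idle, which points to the final medium or chilling. Resuspend in warm medium containing an energy source and about 3 mg/ml BSA, such as HEPES-buffered TALP, and reread after ten minutes. The BSA also stops washed sperm sticking to the slide, so look for beating tails on stationary heads. Adding back 10% untreated, sperm-free seminal plasma to an aliquot is worth a try too.

If they're mostly pink, dead sperm are probably coming through or being picked up at harvest. Twenty minutes is reasonable, but check the force. Start at 300 g with the brake off, loading 1 ml over 2 ml of isotonic, room-temperature colloid, and increase towards 600 g only if recovery is poor. Remove all the upper layers before taking the pellet with a fresh tip.

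For the next run, split the ejaculate between papain plus gradient, papain plus a simple wash, and gentle pipetting in extender followed by the gradient. Keep whichever gives the most motile sperm at usable quality. If the raw semen is already poor, check for cooling or overheating during collection and recollect after a few days' rest.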